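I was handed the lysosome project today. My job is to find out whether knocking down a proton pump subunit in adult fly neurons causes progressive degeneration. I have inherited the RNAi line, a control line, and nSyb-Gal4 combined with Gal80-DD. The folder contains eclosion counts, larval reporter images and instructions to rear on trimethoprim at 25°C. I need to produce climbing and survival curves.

I need flies that begin healthy, and rearing at 25°C cannot assure that, because the drug-stabilized repressor lets substantial Gal4 activity through. Developmental damage would look like fast degeneration.

I will therefore keep both crosses on 1 mM trimethoprim at 18°C until eclosion, then switch to plain food at 25°C. The inherited counts and images could both have missed leak. My real tests are whether day-1 climbing equals the control's and whether lysosomes look normal in larval and day-1 neurons. If either fails, I cannot claim adult onset.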